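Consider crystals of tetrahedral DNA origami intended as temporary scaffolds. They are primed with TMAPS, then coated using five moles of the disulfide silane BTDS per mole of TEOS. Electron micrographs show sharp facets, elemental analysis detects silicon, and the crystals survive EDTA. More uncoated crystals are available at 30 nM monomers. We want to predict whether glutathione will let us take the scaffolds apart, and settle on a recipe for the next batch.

Begin with what the feed tells us. BTDS carries two silicon atoms and TEOS carries one, so the BTDS share of their silicon is (2 × 5)/(2 × 5 + 1), or about 91%. This describes the liquid.

The coating depends on deposition. In a simple model, each precursor deposits at its concentration times an effective rate constant, k. Early on, the ratio of BTDS silicon to TEOS silicon in the shell is therefore 10 × k(BTDS)/k(TEOS). If bulky BTDS is sufficiently slow, its advantage in the feed disappears.

Next, glutathione cuts disulfides but leaves ordinary silica connected. Once TEOS has built a supporting network, cleaving material added later cannot free the DNA. Facets, silicon signal and EDTA survival would look similar either way, so none establishes degradability. Expect these scaffolds to persist.

Setting TEOS to zero removes that network. It also removes the faster source of protection, so we must supply more precursor and, where needed, more time. The procedure follows.

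1. Shake 40 µL of crystals for 30 minutes at 4°C with 0.75 µL of TMAPS diluted 1:9 in methanol.
2. Introduce about 1.9 µL of undiluted BTDS. Bring the tube stepwise to room temperature over about eight hours, then shake overnight.
3. Hold aliquots for three hours with or without fresh 10 mM glutathione, and wash.
4. Because magnesium still holds unprotected DNA together, transfer them to magnesium-free Tris-acetate-EDTA for at least three hours. Include bare and TEOS-coated crystals.
5. Image everything. Only bare and reduced BTDS crystals should disassemble. If unreduced ones also do, increase dose and duration.

This rate argument is an inference, without measured constants. Support for blend failure is slim and inconsistent between laboratories, and smaller TEOS fractions or longer reduction may behave differently. Check the prediction by taking the existing scaffolds through steps 3 to 5.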